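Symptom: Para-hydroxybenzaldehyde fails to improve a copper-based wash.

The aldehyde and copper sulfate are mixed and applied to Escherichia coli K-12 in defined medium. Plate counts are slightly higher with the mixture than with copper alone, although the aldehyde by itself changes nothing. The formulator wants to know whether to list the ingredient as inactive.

Action: Compare adding the aldehyde 24 hours before copper with adding both together. Premixing tests only one timing, and timing can reverse the outcome. This aldehyde sensitizes *Mycobacterium tuberculosis* when given a day early but seems protective when given simultaneously, whereas methylglyoxal behaves oppositely. Evidence for protection is thin, and *E. coli* needs its own test.

Using time-matched controls and several copper doses, compute log10(combination / aldehyde only) − log10(copper only / untreated) for each schedule. A reproducibly negative value shows sensitization, while a positive one shows protection. Report each verdict with its timing.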